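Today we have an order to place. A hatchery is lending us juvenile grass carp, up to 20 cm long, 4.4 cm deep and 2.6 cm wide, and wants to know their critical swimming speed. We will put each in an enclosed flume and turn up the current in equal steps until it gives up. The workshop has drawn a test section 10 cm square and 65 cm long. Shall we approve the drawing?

Let us work it out. First, treat the largest fish's cross-section as an ellipse. Its area A is π times depth times width over four, about 9 cm². It would block 9% of the opening. Convention accepts anything under 10%, but expect this design to give speeds nearly a quarter below those at 2%.

Why? Probably two things act together. Water squeezes past the body in uneven, fast patches. The confined fish also widens its stroke less, relying on quicker beats and bursts. That can happen in a section twice as wide as the tail sweep.

You might reach for the solid-blocking factor, 1 + 0.4(L/T)b^1.5, with L for length, T for maximum thickness and b for the blocked fraction. Here it adds about 8%, leaving most of the loss in place. We have to change the drawing.

So, second, choose b. We want an accurate absolute speed, so we take 0.02. On a tight budget, 0.05 is our precautionary ceiling.

Third, take the square root of A over b and round up. The internal side becomes 22 cm, or 14 cm for the cheaper version.

Fourth, give the fish at least four body lengths between screens, which means 80 cm. With only three or so, expect to lose upwards of a tenth.

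Should we buy the cheaper version, we must test it against one near 2%, matching fish sizes, increments and fatigue criteria, and calibrating each separately. Two cramped sections can agree and both be wrong. Put a camera overhead as well. Be suspicious if amplitude plateaus while frequency climbs, or if individuals vary more. Fish surge and retreat in narrow sections, and hold station unusually persistently in very short ones.

Remember that the evidence is thin. The range between 2% and 9% is untested, and blockage has not been separated from wall distance. Repeat these checks for other sizes, shapes, swimming modes or open channels.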